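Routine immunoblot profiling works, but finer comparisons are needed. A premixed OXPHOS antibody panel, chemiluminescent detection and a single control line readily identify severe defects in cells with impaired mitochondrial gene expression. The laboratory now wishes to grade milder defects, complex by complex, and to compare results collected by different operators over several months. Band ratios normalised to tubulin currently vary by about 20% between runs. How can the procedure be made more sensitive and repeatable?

The biggest gains should come from switching to near-infrared fluorescent detection and running a common reference lysate on every gel. Saturated bands and tubulin normalisation are the likeliest sources of the present variation.

- Prepare a large pooled control lysate in single-use aliquots at −80°C. Load it at 25, 50, 100 and 150% on each gel, and read each subunit against its own curve.
- Establish the linear range, typically within 5 to 20 µg. Use individual antibodies where weak or crowded bands, often NDUFB8 and MT-CO2, cannot be measured alongside ATP5A.
- Add COX4 as a second complex IV marker, since MT-CO2 can stay normal despite complex IV deficiency in fibroblasts with some mitoribosomal defects. COX4 runs near NDUFB8, so use a separate membrane or another host species and channel.
- Normalise to a total protein stain, then use SDHA or citrate synthase, never COX4, to account for mitochondrial content.
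- Include three to five control lines and three independent harvests, since normal lines can differ by as much as a mild defect.
- Standardise confluence, feeding, lysis, transfer, antibody lots and background subtraction. Warm samples at 37°C, because boiling aggregates hydrophobic subunits.

If fluorescence is unavailable, camera-based chemiluminescence with the same standards is a workable alternative.

Validate the procedure by having each operator measure a blinded, mildly deficient sample on three days, aiming for variation of 10 to 15% or less. Then chart that sample across subsequent runs to catch drift. Borderline results are best confirmed by blue native PAGE or enzyme assays, as subunit abundance can miss assembly and catalytic defects. Check activity before calling complex IV unaffected, too.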